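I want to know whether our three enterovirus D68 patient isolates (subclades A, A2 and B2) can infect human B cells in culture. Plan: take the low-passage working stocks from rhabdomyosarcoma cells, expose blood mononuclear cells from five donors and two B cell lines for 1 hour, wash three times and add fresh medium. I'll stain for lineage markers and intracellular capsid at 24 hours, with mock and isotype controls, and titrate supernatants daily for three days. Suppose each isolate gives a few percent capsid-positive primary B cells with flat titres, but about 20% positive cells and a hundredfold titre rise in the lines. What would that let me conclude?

A hundredfold titre rise after washing, together with about 20% capsid-positive cells, cannot be explained by leftover inoculum. The lines must be making new infectious virus.

One concern is that growth in rhabdomyosarcoma cells could select variants with altered receptor use, such as heparan sulfate binding. That can happen within a few passages, but to explain your result it would have to confer B cell infectivity on three separate isolates from different subclades, all at low passage. That is less likely than a shared existing ability, and your question concerns these isolates in culture anyway. Comparing stock sequences with the clinical specimens would matter mainly if you extended the claim to patients.

The primary cells need more care, since capsid staining can reflect bound or internalised inoculum. A distinct, bright population at 24 hours after three washes would favour new synthesis, whereas a dim shift would be ambiguous. Flat titres do not settle this. If B cells are roughly a tenth of the mononuclear cells, a few percent of them is only about 0.3% of the culture, some sixty times fewer positive cells than in the lines at equal cell numbers. Their output could easily be hidden by residual virus and decay.

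You could conclude that all three isolates productively infect both B cell lines, and that they probably infect a small fraction of primary B cells, without detectable net virus production in those cultures. You could not call the primary infection either productive or abortive, or assume that the transformed lines represent B cells in patients. To firm up the primary cell result, show that capsid staining rises from its level just after washing and is absent with UV-inactivated virus.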